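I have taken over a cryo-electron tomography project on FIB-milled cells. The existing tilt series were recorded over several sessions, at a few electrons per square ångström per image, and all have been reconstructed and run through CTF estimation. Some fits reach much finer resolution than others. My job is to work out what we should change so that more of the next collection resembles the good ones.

My instinct is to give those faint spectra more electrons, but I need to keep two outputs apart. Across about 1–9 e⁻/Å², extra dose makes the program more confident without appreciably extending the fit in untilted lamella images. Judging by score, I could congratulate myself on having gained no resolution at all.

The better predictor of fit extent is how much material the beam crosses. Different depths sit at different defocus values, which may cancel the outer Thon rings however long I expose.

So I need a table with one row per series, holding local thickness from the tomogram, dose, score and fitted resolution. The last two must come from the image at zero tilt relative to the lamella, allowing for the milling angle. I will plot resolution against thickness, read off what our goal requires, and ask for milling to that value or pick areas that already meet it. Any comparison of doses has to be at matched thickness.

Thickness will not explain all the scatter, and the link is only correlational. I will therefore remeasure both thickness and fit extent on the next batch.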